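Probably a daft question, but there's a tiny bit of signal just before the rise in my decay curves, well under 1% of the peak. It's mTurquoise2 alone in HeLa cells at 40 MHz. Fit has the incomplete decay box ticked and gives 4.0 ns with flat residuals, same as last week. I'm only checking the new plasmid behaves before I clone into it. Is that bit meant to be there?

Yes, it's meant to be there. At 40 MHz the pulses are 25 ns apart, so a 4.0 ns decay still has about 0.2% of its peak left when the next pulse arrives. You're seeing that tail, plus a little detector background, and the incomplete decay option accounts for the tail.

A lifetime of 4.0 ns is right for mTurquoise2, and with flat residuals and the same result as last week, the plasmid is behaving. Go ahead and clone. Keep today's file and settings as a handy donor-only reference for the finished construct.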